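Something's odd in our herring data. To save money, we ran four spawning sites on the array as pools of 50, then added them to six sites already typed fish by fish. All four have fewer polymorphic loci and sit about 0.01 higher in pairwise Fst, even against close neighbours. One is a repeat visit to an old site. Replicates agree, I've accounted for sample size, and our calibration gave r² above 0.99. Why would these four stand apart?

My best bet is a pooling artefact, since the split follows the method exactly. Pool frequencies come from signal intensity, and small, repeatable biases survive both replication and sample size correction. Your r² can hide errors big enough to add 0.01 to Fst because it is dominated by the wide frequency range across SNPs, so look at the residuals.

- Rare alleles are probably being read as absent. One copy among 50 fish is only 1%, easily lost in background or clipped to zero during correction. Keep SNPs with minor allele frequency above 10% in the individually typed sites.
- Unequal allele signals can shift even common frequencies and inflate Fst. Correct each SNP using its individual homozygote and heterozygote cluster positions, though some inflation can remain.
- Unequal DNA contributions make the effective pool smaller than 50. Rebuild pools from fluorometrically quantified extracts, since replicates of one mixture won't reveal this.

Start by plotting pooled minus individual frequency against individual frequency at the revisited site. Rare alleles dropping to zero more often than sampling predicts suggest a detection limit, offsets recurring in the other pools suggest signal bias, and excess scatter suggests uneven pooling or array noise.

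That comparison includes any real change between visits, so the decisive test is to type that pool's 50 fish singly, keeping them out of the calibration. Calculate Fst both ways against the same individually typed site. The gap measures your inflation, and if the excess Fst disappears, it was technical. If corrections can't remove it, type 30 to 50 fish per pooled site, because 0.01 can exceed the real neutral differentiation in herring.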